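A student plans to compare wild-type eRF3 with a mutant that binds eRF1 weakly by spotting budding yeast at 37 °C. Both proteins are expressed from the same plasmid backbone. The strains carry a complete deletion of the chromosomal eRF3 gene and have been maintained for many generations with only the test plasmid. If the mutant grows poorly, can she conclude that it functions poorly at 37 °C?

Growth reflects the plasmid's protein, the temperature and any resident protein. In temperature-sensitive hosts, all three are in play. Weak binders can then score too low, perhaps through competition or their own heat sensitivity, while self-assembling mutants can score too high. Findings vary between labs, so those scores need checking without resident protein.

Here, the deletion removes that third contribution. Temperature is matched, and her question concerns only 37 °C. The remaining difference is therefore the mutation. She should compare the spots as usual and read poor growth as poor function at that temperature.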